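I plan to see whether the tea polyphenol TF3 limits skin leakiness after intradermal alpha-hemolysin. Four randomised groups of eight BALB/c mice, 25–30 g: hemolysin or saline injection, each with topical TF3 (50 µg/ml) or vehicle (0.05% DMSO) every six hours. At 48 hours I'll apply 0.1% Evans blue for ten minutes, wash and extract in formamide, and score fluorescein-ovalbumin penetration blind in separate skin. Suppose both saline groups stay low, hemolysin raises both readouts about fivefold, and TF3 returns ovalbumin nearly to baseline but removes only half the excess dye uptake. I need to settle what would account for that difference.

I'm comparing two very different probes. Evans blue is about 1 kDa and ovalbumin about 45 kDa, so skin can exclude the protein while still admitting the dye. Because I apply the dye topically, it reports entry through the surface rather than vascular leakage.

Could the DMSO be responsible? Penetration enhancement generally needs concentrations of tens of percent, and 0.05% is hundreds of times lower, with a negligible systemic dose. Every group receives it, and both saline groups stay low, so I can dismiss that.

I also wonder whether dye simply sticks to damaged tissue or crust and survives washing. That could contribute, but it would have to supply about twice the normal skin signal to explain the whole remainder. Even then it would indicate residual injury, and a section showing dye depth would distinguish surface staining from penetration.

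My reading is that TF3 gives partial, size-dependent protection. It largely prevents or closes the defects big enough for ovalbumin, while smaller ones remain and leave dye uptake at about three times baseline. The readouts are compatible, and I would report nearly normal exclusion of protein with persistent leakiness to small molecules.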